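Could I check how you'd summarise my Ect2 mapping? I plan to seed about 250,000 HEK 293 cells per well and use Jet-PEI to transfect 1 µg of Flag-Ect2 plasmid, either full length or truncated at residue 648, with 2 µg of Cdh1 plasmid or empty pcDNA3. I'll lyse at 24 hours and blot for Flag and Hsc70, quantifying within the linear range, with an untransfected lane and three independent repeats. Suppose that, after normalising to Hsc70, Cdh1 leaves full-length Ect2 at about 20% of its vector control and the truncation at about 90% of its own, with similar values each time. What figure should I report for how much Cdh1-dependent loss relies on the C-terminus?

Let's put each construct against its own vector control, which takes care of any difference in how well the two express or transfer. Full-length Ect2 falls to 20%, so Cdh1 removes 80% of it. The truncation falls to 90%, so Cdh1 removes 10%. The difference is 70 percentage points, but you're asking what share of the original loss disappears with the C-terminus, so we divide by that loss: (80 − 10)/80 = 0.875.

Could something else produce that pattern? Hsc70 corrects for loading, but not for how much plasmid got into the cells, so I'd wonder whether the Cdh1 wells simply make less Flag protein. However, total DNA is matched at 3 µg, and any general effect of Cdh1 on transfection or expression should pull both constructs down. The truncation barely moves, which leaves little room for that. Chance differences between wells wouldn't give the same fivefold drop in three independent experiments either. With the bands in the linear range, I'm comfortable using the ratios as they stand.

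I'd do the calculation separately for each repeat and give the mean and spread, with the two remaining fractions shown alongside. The 10% loss is small enough that a few points of densitometry noise will shift the result. For example, 85% or 95% remaining would give 81% or 94%, so decimal places aren't warranted. The number describes protein level at 24 hours, which is what you measured.

I'd report that Cdh1 lowers full-length Ect2 by about 80% and the truncation by about 10%, so roughly 88% of the Cdh1-dependent loss, or about nine-tenths, relies on the region beyond residue 648.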